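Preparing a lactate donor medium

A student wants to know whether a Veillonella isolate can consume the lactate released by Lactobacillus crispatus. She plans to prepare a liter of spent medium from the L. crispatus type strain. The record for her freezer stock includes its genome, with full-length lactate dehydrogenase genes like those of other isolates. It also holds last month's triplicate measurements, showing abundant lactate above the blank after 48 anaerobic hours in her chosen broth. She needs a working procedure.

The type strain is a suitable donor for this experiment. Trouble arises when a strain chosen for its status has lost the function under study. In Gardnerella vaginalis, for example, the type strain ATCC 14018 has a prematurely terminated pyruvate formate-lyase gene and yields no detectable formate, although UPII 315-A and other Gardnerella secrete it. Its spent medium would leave a formate-consuming neighbor without that food.

The student's record already answers this concern. The relevant genes are intact and typical of the species, and secretion has been measured from the same stock in the same broth. She can follow the ordinary procedure.

1. Grow the donor anaerobically for about 48 hours, incubating uninoculated broth from the same batch alongside it.
2. Centrifuge the culture and pass the supernatant through a 0.2 µm filter. Plate a sample to confirm sterility.
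3. Measure lactate and pH. Subtract the lactate in the uninoculated broth to find the donor's contribution.
4. Adjust the pH to suit the recipient, since acidity alone can prevent growth. Filter again and let the medium equilibrate in the anaerobic chamber.
5. Inoculate three portions with washed Veillonella cells, and add the same volume of sterile buffer to three others.
6. Incubate all six together, allowing about five days if the recipient grows slowly.
7. Measure lactate and pH again. Net consumption equals the lactate in the mock-inoculated portions minus that in the inoculated portions.
8. Test for a growth benefit separately, using viable counts in fresh medium with and without added lactate. Disappearance of a compound does not by itself show that it helps the recipient.

A fall in lactate relative to the mock supports cross-feeding between these two strains in culture. A claim about yields across the species would require more donors, and the concentrations in broth should not be taken as those in the host.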